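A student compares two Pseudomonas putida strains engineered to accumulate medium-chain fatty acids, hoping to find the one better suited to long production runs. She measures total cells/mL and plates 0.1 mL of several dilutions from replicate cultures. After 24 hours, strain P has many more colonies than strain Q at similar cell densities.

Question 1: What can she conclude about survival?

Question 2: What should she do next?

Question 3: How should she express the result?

Answer 1: The usual practice is to rank strains after equal incubation, but this assumes that an equal share of their eventual colonies is visible. Product stress can delay colonies by days, and by different amounts in similar strains. She knows only that P has more early colonies. Q could finish far higher or remain low, since slowness does not predict survival.

Answer 2: She should mark the existing colonies, keep all dilutions at room temperature without letting them dry, and count additions every day. She can stop when both strains have passed two consecutive days without a new colony. She should plan on five days or more, although that figure comes from limited evidence in E. coli and her daily record must establish it for this organism.

Answer 3: Using plates with 30–300 final colonies, she divides the count by 0.1 mL times the dilution fraction to obtain CFU/mL. Dividing that by total cells/mL gives the culturable fraction. She reports days to plateau beside it, so that readers can distinguish survival from speed of recovery.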